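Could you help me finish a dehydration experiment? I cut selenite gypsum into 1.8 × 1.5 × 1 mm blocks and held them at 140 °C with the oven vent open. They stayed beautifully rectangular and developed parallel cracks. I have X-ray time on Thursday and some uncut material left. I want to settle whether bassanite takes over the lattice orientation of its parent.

Before Thursday, grind some unheated selenite through a 35 µm sieve, then give it an hour at 130 °C in an open dish. Take quick electron diffraction patterns at several places on several grains. Single-crystal bassanite spots from porous, formerly single grains support inheritance.

Measure your blocks too, but expect rings despite their tidy appearance. At that thickness, water seems to remain inside regardless of the vent, dissolving gypsum and growing randomly oriented bassanite. Using only blocks could make you reject an inheritance that survives in small grains.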